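A label that can leave its source will turn up where that source is absent. Two cases show how.

Antibody-secreting cells can be assayed in nanovials, tiny open particles that each hold one cell and catch its output. During loading, antibody drifts through the shared liquid into other vials, so cells that secrete none look productive.

In living worms, a fluorescent antibody fragment binds receptors on the cell surface, then accompanies them inside. This internal store probably supplies much of the glow, so brightness overstates how much receptor is on the surface.

Both signals record where something has been.

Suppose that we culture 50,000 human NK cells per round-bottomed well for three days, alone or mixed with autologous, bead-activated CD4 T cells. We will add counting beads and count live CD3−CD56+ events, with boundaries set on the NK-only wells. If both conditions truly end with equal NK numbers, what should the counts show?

Here too, identity is read from a molecule that has had time to move, and whatever receives it can be misclassified.

| Case | Label | Destination | Misreading |
|---|---|---|---|
| Nanovials | Secreted antibody | Another vial | Secreting cell |
| Worm | Bound fragment | Cell interior | Surface receptor |
| Co-culture | T cell CD3 | NK surface | Not an NK cell |

Since this label is used to reject cells, the mixed wells will appear to hold fewer NK cells. Stray antibody can be intercepted in solution, but CD3 passes during contact, so the remedy must lie in how cells are identified.

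Expect between a few percent and about 40% of the NK cells to acquire CD3. They can also stain dimly for CD4, so excluding that marker can worsen the loss. Label NK cells with CFSE before mixing, controls included. At harvest, separate conjugates with EDTA and pipetting, gate live singlets, select dye-positive cells and confirm NK markers. Count CD3-negative and CD3-dim cells together, rejecting those as bright as T cells in the same well.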